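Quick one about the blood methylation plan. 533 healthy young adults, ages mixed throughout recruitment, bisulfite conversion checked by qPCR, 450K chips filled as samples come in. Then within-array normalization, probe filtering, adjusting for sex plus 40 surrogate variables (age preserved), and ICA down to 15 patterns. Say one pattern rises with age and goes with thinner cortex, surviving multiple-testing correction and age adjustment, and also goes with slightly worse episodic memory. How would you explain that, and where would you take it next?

I'd read it as a blood signature of age-related biology that varies among people of the same age and tracks cortical thickness, with a modest link to memory. Immune or inflammatory state is a plausible common influence on blood and brain. I'd take it next to an independent cohort.

Surviving age adjustment means the pattern carries information beyond older participants simply having thinner cortex. It doesn't establish direction: systemic processes could affect the brain, or genetics and exposures could shape both. In young adults, thinning also partly reflects late maturation, so I wouldn't call it neurodegeneration.

Filling chips in arrival order made me consider batch effects. To create this result, though, plate or chip position would have to track both age and age-adjusted thickness. Ages were mixed throughout recruitment, and nothing in the loading scheme sorts people by cortex or memory. Broad plate and chip effects are also just what 40 surrogate variables pick up well. What remains is much more likely to add a little noise than to produce these associations.

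For replication, fix the CpG weights now, calculate the same score in the new cohort, and test its age-adjusted associations with thickness and memory. Meanwhile, annotate the most heavily weighted sites for genes and pathways, allowing for unequal probe coverage, and map which cortical regions carry the association. Test whether thickness statistically accounts for the memory link, and, if you have genotypes, look for variants influencing the score. Eventually, repeat scans would tell you whether a high score predicts faster thinning or marks a stable difference between people.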